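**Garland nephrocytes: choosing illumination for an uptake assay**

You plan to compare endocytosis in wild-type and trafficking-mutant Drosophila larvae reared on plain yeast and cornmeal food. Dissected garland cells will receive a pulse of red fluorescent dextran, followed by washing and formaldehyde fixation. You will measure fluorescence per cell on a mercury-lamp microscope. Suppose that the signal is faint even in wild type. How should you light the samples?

**What to consider.** Faint granules call for a special step when the larvae have eaten silver nitrate and their fixed garland cells are being compared in brightfield. Those inclusions can be yellowish, and all samples, with silver-free controls, receive 10 seconds of mercury light through the DAPI filter, after which normal silver-fed cells show brown granules.

Your larvae eat no silver, and your signal is fluorescence. There are no silver inclusions to brown, and extra illumination risks bleaching the dye.

**What to do.** Use normal fluorescence practice.

1. Keep the stained cells in the dark and locate them with low transmitted light.
2. Confirm that the filter set matches the dextran's fluorophore.
3. Choose exposure and gain on a spare wild-type sample, avoiding saturation, and retain them for both genotypes.
4. Subtract the background measured in cells given no dextran.

If the signal remains weak, confirm that the dextran is a fixable form and adjust the labelling for all groups together. Keep UV to a minimum and close the shutter between images.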